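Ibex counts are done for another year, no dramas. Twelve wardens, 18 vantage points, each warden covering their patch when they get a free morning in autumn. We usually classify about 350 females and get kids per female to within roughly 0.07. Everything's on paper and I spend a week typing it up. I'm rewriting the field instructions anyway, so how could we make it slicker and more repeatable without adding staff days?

The biggest gains are entering data on phones and counting in a shared window. Your precision is about what 350 females allows, so expect better comparability rather than a narrower interval.

1. Use KoboToolbox or ODK Collect, which both work offline. Record one entry per group, with vantage point, date, time, females, kids, yearlings, males and unclassified. That should cut your week of typing to a few hours of checking.

2. Fix a window of about ten days, the same each year, and have neighbouring wardens go on the same morning to limit double counting. One common morning is better still if rotas allow. Later counts could read higher despite kid deaths if mothers join visible groups late. That is uncertain for ibex, so estimate the date effect from your old counts, allowing for patch and year, and carry its uncertainty into comparisons between years.

3. Standardise effort with marked positions, a photo outlining each sector, and a set scan, say 60 minutes from first good light. Match current practice where possible to preserve your series, and set wind and visibility limits.

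4. Include a photo guide to kids, yearlings and young males, with a short quiz before the season. Tell people to use unclassified whenever unsure.

5. Require a record for empty watches, so zeros differ from missed visits.

6. Calculate the ratio from pooled totals with a saved script, bootstrapping groups for the interval.

Try the form with your least enthusiastic phone user, wearing gloves, and keep a matching paper card for flat batteries.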